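# Harvest CD34+CD45+ cells from canine iPSCs around day 7

When canine iPSC embryoid bodies are plated on day 0 in BMP4, VEGF and FGF2, then switched to haematopoietic cytokines with erythropoietin on day 6, CD34+CD45+ cells appear mainly on days 6–7. They are undetectable by day 9, although CD45+ cells remain. Round cells keep accumulating until day 18, but become almost entirely erythroid. Waiting for abundant round cells therefore risks missing the double-positive population.

1. On day 6, switch to canine SCF, human TPO and human FLT3L at 50 ng/mL each, canine IL-3 and IL-6 at 5 ng/mL each, and canine erythropoietin at 3 U/mL.
2. Harvest on day 7, about a day after round cells first appear. This is workable for obtaining colony-forming cells, but is not shown to give more colonies than a later harvest.
3. As a first approach, retain floating cells at the medium change and pool them with the dissociated adherent layer at harvest. The best fraction to collect isn't established.
4. For more cells, add wells rather than days. For purity, try sorting live double-positive cells, although yield and potency after sorting aren't established.
5. Confirm colony formation in cytokine-containing methylcellulose with 50 ng/mL canine GM-CSF. From unsorted cells, expect mainly small erythroid colonies, with a few macrophage and mixed colonies.

The likely explanation, which hasn't been tested, is a brief, primitive-type wave of progenitors that quickly become erythroid. Alternatively, the day 6 medium may drive maturation and stop new progenitors forming. The early harvest applies either way.

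This timing is known for one feeder-free protocol, apparently in one efficient line. Other lines can produce smaller CD34+ fractions, and a fibroblast-derived line can make few blood cells. The window isn't established for other lines, erythropoietin-free media, stromal co-culture or definitive haematopoiesis protocols.

To check your system, stain replicate wells with canine-reactive CD34 and CD45 antibodies daily on days 5–9 and on your usual harvest day. Include floating and adherent cells, a viability dye and isotype controls, and count viable double-positive cells per well. If counts never exceed background, check your staining and CD34 induction. Otherwise, keep your usual day if it matches the best day within replicate scatter, and move to the peak if not. This locates the window but does not explain it.

A late harvest is right for erythroid cells. Replate into erythroid medium on day 12, then collect on day 18 for bulk cells or day 24 for late erythroblasts, few of which enucleate. For CD34+CD45+ cells under this protocol, harvest on day 7 unless your own time course supports another day.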